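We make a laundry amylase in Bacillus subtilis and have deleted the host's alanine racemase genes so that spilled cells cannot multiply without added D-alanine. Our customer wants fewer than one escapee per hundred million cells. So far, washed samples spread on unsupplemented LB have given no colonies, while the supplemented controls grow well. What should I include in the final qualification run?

Include an agar that keeps fragile cells alive. Mutants making barely enough D-alanine may rupture on LB, leaving blank plates despite real escape. In E. coli the undercount can be about tenfold. That figure has a narrow basis and may not transfer to Bacillus, so compare media directly.

Sterilize two solutions separately: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Blend them 1:1.

Divide washed, independent cultures between this agar and LB, with the parent as a control. Obtain viable counts on each medium supplemented with 200 µg/mL D-alanine. Incubate at 37°C until colony numbers level off, and verify each candidate on its original selective medium.

Escape frequency is verified colonies over viable cells plated. Zero colonies from N cells gives a 95% upper limit of 3/N, so you need more than 3 × 10⁸ cells per medium.

Send the customer both results with confidence intervals, and qualify against the worse one. Assess survival under spill conditions separately.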